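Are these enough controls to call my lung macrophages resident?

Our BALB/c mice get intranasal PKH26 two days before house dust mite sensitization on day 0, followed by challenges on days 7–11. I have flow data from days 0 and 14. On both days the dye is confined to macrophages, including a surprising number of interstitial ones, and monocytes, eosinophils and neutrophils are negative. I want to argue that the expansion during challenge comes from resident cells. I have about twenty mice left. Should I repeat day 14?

Best answer: Neither of your harvests falls within the challenge week. That is when dendritic cells can become transiently PKH26-positive, possibly by engulfing labeled cells, while monocytes and granulocytes stay negative. Any that slip into a macrophage gate will be counted as residents. Another day 14 could look perfect and miss this, so use your mice as follows.

1. Harvest on day 8 and again on day 11 or 12, to cover the early macrophage surge and its decline. Each time, take three or four labeled mite-exposed mice, as many labeled saline mice, and one undyed mite-exposed mouse to set autofluorescence thresholds.

2. Use the same panel throughout. Gate dendritic cells, monocytes, eosinophils, neutrophils, and alveolar and interstitial macrophages before displaying PKH26. Dendritic cells share CD11c, CD11b and MHCII with interstitial macrophages, so separate them by low CD68 or by CD64 and MerTK.

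3. Report each population's labeled count and labeled fraction, meaning positive cells divided by all cells in that gate. Dendritic cell numbers can drop as challenges begin, so a percentage alone can mislead.

4. Calculate starting efficiency for each macrophage compartment from day 0. Your interstitial signal is no sign of failure. With 75 µl of 13 µM dye, roughly four fifths of either gate may be labeled, although Siglec-F staining is worth including to check for alveolar contamination.

5. Compare later fractions with your own baseline. Growing numbers with a steady fraction suggest local proliferation, which Ki67 can support. A falling fraction suggests recruitment or dye dilution.

You pass if the non-macrophage populations stay near control levels during the challenges. If dendritic cells light up, show that your result survives excluding them more strictly, and do not rest residency on dye alone.

The evidence for this uptake is thin and its peak is not established, so one negative day does not settle it.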